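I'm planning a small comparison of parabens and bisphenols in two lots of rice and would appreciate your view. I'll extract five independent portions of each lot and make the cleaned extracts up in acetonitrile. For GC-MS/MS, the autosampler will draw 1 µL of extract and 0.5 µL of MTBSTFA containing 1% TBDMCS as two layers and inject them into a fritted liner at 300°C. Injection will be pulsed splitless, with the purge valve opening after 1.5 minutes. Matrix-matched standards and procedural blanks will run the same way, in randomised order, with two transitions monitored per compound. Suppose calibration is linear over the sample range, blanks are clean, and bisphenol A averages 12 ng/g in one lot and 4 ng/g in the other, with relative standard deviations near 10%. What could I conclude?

MTBSTFA converts the phenolic hydroxyl groups of parabens and bisphenols into tert-butyldimethylsilyl ethers. In your method this happens in the liner, so it is reasonable to ask whether such brief contact gives less derivative than heating in a vial would.

Phenols silylate readily, however, and the conditions favour the reaction. The liner is at 300°C, acetonitrile is aprotic, and 0.5 µL of reagent is roughly two micromoles, a vast excess over trace analytes. More importantly, conversion need not be complete. It only has to be consistent between standards and samples. Your matrix-matched standards undergo the same reaction, so any steady shortfall is built into the calibration slope. It would cost some sensitivity without biasing the concentrations. Erratic conversion would show up as poor linearity or scattered replicates, and you have linear calibration and relative standard deviations near 10%. There is no reason here to switch to vial derivatization.

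The clean blanks argue against laboratory bisphenol A contamination, the randomised order protects against drift, and the two transitions support identity when their ratio and retention time match the standards.

With five portions per lot and standard deviations of about 1.2 and 0.4 ng/g, the standard error of the difference is roughly 0.57 ng/g. The 8 ng/g gap is about fourteen times that, with a 95% confidence interval of roughly 6.5 to 9.5 ng/g.

You could conclude that the first lot, as sampled, contains about three times as much bisphenol A as the second, at measured concentrations of about 12 and 4 ng/g, and that the difference is far beyond the variation among portions.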